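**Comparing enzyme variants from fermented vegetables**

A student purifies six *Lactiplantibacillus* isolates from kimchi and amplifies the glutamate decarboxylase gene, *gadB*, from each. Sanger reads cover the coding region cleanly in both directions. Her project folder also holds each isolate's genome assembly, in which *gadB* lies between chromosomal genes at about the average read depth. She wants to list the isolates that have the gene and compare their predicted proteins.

List all six as carriers and proceed with the ordinary sequence comparison. Trim primers and poor-quality ends, merge the reads into one consensus per isolate, and resolve disagreements by inspecting the chromatograms. Translate with the bacterial genetic code, align the proteins, and tabulate substitutions, deletions and premature stops.

More work would be needed if bands and amplicon sequences were the only evidence. Isolates from mixed communities can be accompanied by minute amounts of template that remain amplifiable after several restreaks and give the expected sequence. In that situation, carriage has to be established by finding roughly one or more copies per genome with qPCR, or by locating the gene in the genome sequence.

Here the assemblies have already done that. Each places *gadB* among chromosomal neighbors at ordinary depth, which a template a thousand times scarcer than the chromosome could not achieve. Additional qPCR or passaging would not change the decision. The student can report the variants now, bearing in mind that any claim about enzyme activity requires an activity assay.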